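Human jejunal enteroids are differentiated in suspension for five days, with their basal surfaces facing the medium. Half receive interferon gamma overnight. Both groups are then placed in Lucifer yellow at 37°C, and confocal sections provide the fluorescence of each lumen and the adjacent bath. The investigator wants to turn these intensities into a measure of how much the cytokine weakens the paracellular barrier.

Preload the dye and measure how well each lumen retains it. To see why, consider a lumen with volume V, concentration C, bath concentration B and leak coefficient L. Differentiated cells can pump Lucifer yellow inward at rate J, probably through apical BCRP:

V dC/dt = J − L(C − B).

At steady state, R = C/B = 1 + J/(LB).

Exclusion scoring assumes J is zero. With pumping, a smaller leak gives a brighter lumen, reversing the interpretation. A very large leak drives R toward one.

Therefore, load with 100 µM dye at 37°C until the signal plateaus, trying 30 minutes first. Follow about 40 enteroids for 90 minutes in calcium-containing medium, calculating R(t)/R(0) from the end of loading. Add EDTA in excess of divalent cations and reimage after 30 minutes. Intact enteroids load, retain and then dim sharply. Choose a cutoff separating untreated from EDTA-treated populations.

Because J can conceal modest leakage, also follow background-subtracted luminal intensity after bath washout. Evidence is limited and laboratories disagree, so verify accumulation in your own line.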